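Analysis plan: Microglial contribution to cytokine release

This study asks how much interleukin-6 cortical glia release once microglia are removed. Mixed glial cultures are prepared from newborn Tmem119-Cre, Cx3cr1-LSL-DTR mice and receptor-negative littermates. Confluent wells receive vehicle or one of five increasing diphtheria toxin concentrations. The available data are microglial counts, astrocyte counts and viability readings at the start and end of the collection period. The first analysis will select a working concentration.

We will use a standard dose-response analysis. Organ-wide screening and early, low-dose sampling are needed when these mice receive systemic toxin, because lung interstitial macrophages share both drivers and die at lower doses than microglia. Here treatment occurs in cortical cultures, so lung cells cannot contribute.

Counts will be divided by matched vehicle counts, with each independent preparation serving as one replicate. We will select the lowest concentration that removes most microglia throughout collection while sparing astrocytes and receptor-negative cultures, and compare interleukin-6 release at that concentration.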